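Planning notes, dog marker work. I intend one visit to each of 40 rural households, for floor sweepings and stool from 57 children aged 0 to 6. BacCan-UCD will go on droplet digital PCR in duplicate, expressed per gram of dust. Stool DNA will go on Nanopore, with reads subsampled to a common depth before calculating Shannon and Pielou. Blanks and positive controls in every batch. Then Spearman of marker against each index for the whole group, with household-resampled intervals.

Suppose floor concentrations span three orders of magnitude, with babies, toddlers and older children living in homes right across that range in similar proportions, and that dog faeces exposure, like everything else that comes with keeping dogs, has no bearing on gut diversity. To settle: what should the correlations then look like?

My first thought is age, because gut diversity climbs steeply over the first few years. If older children lived in the more contaminated homes, pooling could produce a positive correlation without any effect of dogs. But that needs age to track the marker, and here the age groups are spread similarly across the whole range. Age therefore adds scatter without tilting the relationship, and any small leftover imbalance should contribute little.

I also wonder about siblings, who share a floor measurement and probably some gut organisms. That leaves me with somewhere between 40 and 57 independent observations, putting the standard error of Spearman's coefficient at roughly 0.13 to 0.16. This affects precision without pushing the estimate in either direction, and resampling households already allows for it. The thousandfold marker range gives me well-separated ranks, but it cannot create an association.

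So I expect both correlations to be near zero, usually within roughly ±0.3, with household-resampled intervals that include zero about 95% of the time. Shannon and Pielou are closely related, so they will probably stray in the same direction by chance. A coefficient of 0.1 or −0.2 would be unremarkable, and I can keep the pooled analysis as planned.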